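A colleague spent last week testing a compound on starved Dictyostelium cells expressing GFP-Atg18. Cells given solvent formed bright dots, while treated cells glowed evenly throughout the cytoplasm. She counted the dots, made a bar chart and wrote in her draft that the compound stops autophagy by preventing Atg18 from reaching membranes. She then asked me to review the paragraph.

A dot is visible only when enough molecules cluster to outshine the background. Atg18 scattered over tiny, stalled membranes can therefore look soluble, so the draft may place the block too early. She should separate identically treated cells into membrane and soluble fractions, blot both alongside total lysate for Atg18 and Atg5, and measure Atg8 lipidation separately. Loss from membranes with steady totals would support impaired recruitment or retention. Persistence or accumulation with less lipidated Atg8 would suggest a later block. For now, she can report only that detectable puncta are lost.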